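A hasty reader would decide that mitochondrial division does nothing to keep protein aggregates in yeast mother cells, since mutants unable to divide mitochondria retain aggregates well. But their mitochondria fuse into nets, which gather the aggregates by another means.

Similarly, a swimming bacterium can lose one acid receptor and still flee acid, because a second receptor covers for it. Escape fails only when both are deleted. Each time, a substitute preserves the outcome being scored.

Now consider a proposal.

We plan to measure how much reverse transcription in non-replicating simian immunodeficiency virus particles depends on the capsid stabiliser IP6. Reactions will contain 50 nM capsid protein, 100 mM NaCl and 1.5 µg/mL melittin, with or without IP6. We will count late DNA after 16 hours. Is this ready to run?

We are withdrawing one support and watching only the end product, so any second support will hide the loss. Omitting IP6 is our deletion, and incompletely stripped envelope could be our net or spare receptor. We might wrongly declare IP6 dispensable.

In HIV-1 at this input, melittin below about 2.5 µg/mL can permit late DNA without added IP6, possibly through such membrane protection. For the simian particles, that is a suspicion to test first. We can't delete a membrane genetically, so we titrate. Run 1, 2.5, 5, 10 and 20 µg/mL melittin, each with and without 40 µM IP6. If dependence emerges, work where the ratio of supplemented to unsupplemented DNA levels off and supplemented yield remains strong.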